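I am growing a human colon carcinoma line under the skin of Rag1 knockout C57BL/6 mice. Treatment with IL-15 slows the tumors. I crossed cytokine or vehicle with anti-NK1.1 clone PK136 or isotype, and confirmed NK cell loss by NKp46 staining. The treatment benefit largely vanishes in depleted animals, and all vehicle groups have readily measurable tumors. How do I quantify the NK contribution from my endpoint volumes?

Your tumor is human, and PK136 recognizes a mouse antigen that human cells do not make. That matters because a depleting antibody can act directly on a graft that carries its target, shrinking it enough to obscure a loss of immune control. A mouse tumor would call for staining before you interpreted the groups. Here the species difference removes that concern, and you can analyze the experiment as designed.

Take the log of each volume, using the same day for all groups. Among isotype recipients, subtract the IL-15 group's mean from the vehicle group's mean to obtain protection. Do likewise among PK136 recipients. The first difference minus the second estimates the contribution of the depleted cells. A linear model containing treatment, antibody and their interaction supplies the confidence interval.

You have already verified depletion, and your depleted vehicle tumors are large enough for a benefit to have shown. If the interval supports a loss of protection, report that the benefit depends on NK1.1-positive cells, which in these hosts are chiefly NK cells.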